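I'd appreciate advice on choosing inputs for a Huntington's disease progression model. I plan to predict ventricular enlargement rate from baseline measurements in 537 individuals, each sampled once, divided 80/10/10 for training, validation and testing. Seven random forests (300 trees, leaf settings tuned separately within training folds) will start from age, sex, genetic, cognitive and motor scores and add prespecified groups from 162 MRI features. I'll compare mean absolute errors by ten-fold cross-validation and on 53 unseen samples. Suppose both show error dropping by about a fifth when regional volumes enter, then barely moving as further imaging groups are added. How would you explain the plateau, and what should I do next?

Random forests and ordinary cross-validation work best with independent cases and a reasonable share of informative predictors. Your data suit them: each person appears once, the groups are prespecified, and tuning stays within training folds. Regional volumes also have a clear reason to help, because striatal loss and ventricular size record how far the disease has advanced. Further MRI features largely describe that same atrophy.

One possible problem is that forests sample candidate features at each split, so many weak additions can dilute a useful one. With roughly 430 training cases and at most 162 imaging features, that could hide a small gain, but probably not another as large as the volumes gave.

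The evaluation also relies on the outcome's error being separate from the predictors, whereas baseline ventricular volume probably helps determine your rate. However, segmentation error is normally tiny beside differences in ventricular size between people, so it is unlikely to explain a one-fifth improvement. Noise in the rates does put a floor under every model's error.

I would read the plateau as redundancy: volumes capture most of the imaging information usable at this sample size. Choose the model with age, sex, genetic, cognitive and motor scores plus regional volumes. Report paired error differences with intervals against the larger models, leaning on cross-validation because 53 test cases cannot resolve small gains. Then freeze that model and test it in an independent cohort, ideally from different scanners, before investing in more imaging features.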